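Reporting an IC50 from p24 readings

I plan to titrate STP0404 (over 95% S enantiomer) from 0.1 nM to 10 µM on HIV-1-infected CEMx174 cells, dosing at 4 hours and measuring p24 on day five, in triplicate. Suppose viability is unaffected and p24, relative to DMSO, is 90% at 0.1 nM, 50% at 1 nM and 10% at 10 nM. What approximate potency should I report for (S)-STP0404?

Let's follow what the virus experiences. By four hours it has entered cells and begun reverse transcription, and then the drug arrives. STP0404 is an allosteric integrase inhibitor that acts mainly during maturation, so the first infected cells can still release p24, but in poorly infectious particles. Could our readout miss the effect? In a single round it largely could, but five days allows several rounds, each exposed to drug. Untreated virus spreads while treated virus stalls. First-round p24 may leave a small floor, but the fall to 10% shows that it is too low to move the midpoint much. Unchanged viability also argues against the loss of p24 coming from dying cells.

Now let's consider what integrase encounters at our 1 nM dose, which is more than 0.95 nM S enantiomer and less than 0.05 nM R. If R is inert, we correct the potency by under 5%, well within ordinary assay variation. To supply even half the inhibition, R would need to be roughly twenty times as potent as S. To interfere appreciably, it would need to compete at tens of picomolar while failing to inhibit. Neither is likely, because this inhibitor class relies on a particular configuration to fit its pocket, and the mirror image should bind more weakly.

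Finally, we read the curve. Inhibition is 10%, 50% and 90% at successive tenfold doses, which is symmetrical about 1 nM and gives a Hill slope close to one.

We should report an IC50 of about 1 nM for (S)-STP0404, described as a cell-based antiviral value, also called an EC50, from day-five p24 in HIV-1-infected CEMx174 cells. We can state the greater than 95% S content alongside it and take the confidence interval from the full curve fit, with no enantiomer correction needed.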